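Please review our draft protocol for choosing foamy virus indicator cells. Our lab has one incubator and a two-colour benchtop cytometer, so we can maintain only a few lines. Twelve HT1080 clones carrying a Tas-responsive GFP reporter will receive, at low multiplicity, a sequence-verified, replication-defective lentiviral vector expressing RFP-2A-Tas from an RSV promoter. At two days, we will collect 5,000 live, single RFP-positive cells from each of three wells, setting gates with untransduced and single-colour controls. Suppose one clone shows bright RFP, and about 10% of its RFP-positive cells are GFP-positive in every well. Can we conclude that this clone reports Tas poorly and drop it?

The inference requires that RFP-positive cells contain functional Tas and have had time to respond. Any alternative explanation must account for about nine in ten of them remaining dark.

Sampling cannot do so. With 5,000 cells, a 10% fraction has a standard error of about 0.4 percentage points, and three wells agree. Live and singlet gates remove most debris and doublets, while the controls account for autofluorescence and spillover. Poor transduction would reduce the number of red cells, but the measurement is already restricted to those cells.

Inadequate Tas expression is the next candidate. Low multiplicity means mostly single integrations, and RSV promoter activity could vary among clones. However, RFP and Tas are translated from one reading frame, so bright RFP indicates substantial Tas synthesis, averaged here over many integration sites. Incomplete 2A separation or ribosome drop-off can reduce the yield, but should do so similarly in all twelve HT1080 clones. The construct is sequence-verified, and reverse transcription errors, at around one per ten thousand bases or fewer, would inactivate a roughly 1 kb coding sequence in only a few percent of cells. RFP carried over in particles would give a faint signal, which does not fit the bright population.

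Timing could account for some dark cells. Lentiviral expression generally begins within about a day, leaving another day for reporter induction and GFP maturation, which take hours. Cells that have accumulated bright, mature RFP have been making Tas throughout that period, so a lag is unlikely to hide 90% of responders. The vector cannot spread, so there is no later wave of newly infected cells.

What remains is a reporter that is silenced, missing or weakly inducible in most cells of this clone, and each of these makes it a poor indicator. The risk of discarding a good line is small, and the clone can be dropped as planned.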